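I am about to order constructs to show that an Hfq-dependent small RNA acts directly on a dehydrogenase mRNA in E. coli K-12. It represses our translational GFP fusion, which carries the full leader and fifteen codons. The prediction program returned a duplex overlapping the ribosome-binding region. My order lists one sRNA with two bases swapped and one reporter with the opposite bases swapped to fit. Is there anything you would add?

Before ordering, find every place that this part of the sRNA could bind. Programs often display only the best duplex. If the same bases contact a second site and repression needs both, your reporter will fail to rescue despite a correct prediction.

Take the 10–15 sRNA nucleotides around the swap and scan the leader and all fifteen codons, allowing wobble pairs. Repeat with the top hit masked, then inspect manually. Retain short matches, even far from the ribosome-binding region.

Draw each duplex and mark the bases facing your swap. If there are two sites, order reporters compensated at the first, at the second and at both, the last carrying four substitutions. Preserve the Shine-Dalgarno core, start codon and local structure.

Measure these and the unmodified reporter with empty vector, wild-type sRNA and mutant sRNA. For each reporter, fold repression is empty-vector fluorescence divided by fluorescence with sRNA. A switch to the mutant sRNA seen only in the combined reporter implicates both sites. Single-site reporters that each respond to both sRNAs suggest redundancy. Confirm a combined switch by gel shifts of that RNA with each sRNA.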